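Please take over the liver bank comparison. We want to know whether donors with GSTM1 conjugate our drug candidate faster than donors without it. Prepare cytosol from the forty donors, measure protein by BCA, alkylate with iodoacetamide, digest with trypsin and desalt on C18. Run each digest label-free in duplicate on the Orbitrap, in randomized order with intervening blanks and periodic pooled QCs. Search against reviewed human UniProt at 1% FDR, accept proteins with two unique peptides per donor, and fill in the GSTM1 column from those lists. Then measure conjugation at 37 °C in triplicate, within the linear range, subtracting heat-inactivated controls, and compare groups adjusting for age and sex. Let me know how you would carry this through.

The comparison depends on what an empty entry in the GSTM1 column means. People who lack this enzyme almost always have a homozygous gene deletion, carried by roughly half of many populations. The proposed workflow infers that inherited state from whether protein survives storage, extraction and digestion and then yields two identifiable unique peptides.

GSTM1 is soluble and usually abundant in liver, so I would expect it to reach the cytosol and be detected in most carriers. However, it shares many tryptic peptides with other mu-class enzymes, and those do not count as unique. Even so, such an abundant protein should leave enough exclusive peptides for most carriers to pass. But would a donor without the gene actually produce an empty entry? That cytosol still contains close relatives, whose modified or variant peptides could be mistaken for GSTM1, and it is processed among samples rich in the real protein. Blanks help with column carryover but cannot catch misassignment, and a global 1% FDR does not exclude errors concentrated in one family.

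Just two weak, scattered matches would make that donor a carrier, because the list ignores both signal strength and coverage. With only about twenty donors expected per group, a few such calls could blur a real difference in conjugation.

I would make one change: assign the groups by GSTM1 copy-number PCR on the banked tissue, with an internal reference gene so that failed amplification cannot pass for a deletion. Patchy trace peptides in a deleted donor would then count as background. The conjugation assay is suitably controlled, so I would run it and the age- and sex-adjusted comparison as written.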